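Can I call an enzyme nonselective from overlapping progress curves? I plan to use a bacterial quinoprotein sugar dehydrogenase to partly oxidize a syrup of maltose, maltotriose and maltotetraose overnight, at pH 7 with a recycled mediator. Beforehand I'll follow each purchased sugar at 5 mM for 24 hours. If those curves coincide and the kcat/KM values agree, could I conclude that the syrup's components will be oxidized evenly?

Best answer: In none of your tests does the enzyme get a choice. A lone substrate's curve tells you how fast it turns over with the catalyst to itself, and near saturation may say little about its share when others are available. Efficiency constants ought to predict that share, but only if simple competition holds and the constants apply to the long reaction.

There is a known exception among sugar dehydrogenases. A fungal AA3_1 enzyme can pass both your tests on cello-oligosaccharides and still consume the longest first in a blend. Nobody knows why, and the evidence is largely semi-quantitative, so for your enzyme this is only a suspicion. If it applies, your supposedly even product would contain excess unoxidized maltose.

Matching curves and constants would therefore establish similar behavior in isolation, leaving selectivity in the syrup open. Add an equimolar three-sugar reaction in triplicate, with your real mediator system and three times the enzyme used for one sugar. Sample at about 1, 3 and 7 hours, moving the times if conversion is nearly over, and measure each sugar and acid chromatographically. Check that their sum stays constant at each chain length, because stray hydrolase can imitate a preference for long chains. Use the word nonselective only if the fractional conversions agree in that shared reaction.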